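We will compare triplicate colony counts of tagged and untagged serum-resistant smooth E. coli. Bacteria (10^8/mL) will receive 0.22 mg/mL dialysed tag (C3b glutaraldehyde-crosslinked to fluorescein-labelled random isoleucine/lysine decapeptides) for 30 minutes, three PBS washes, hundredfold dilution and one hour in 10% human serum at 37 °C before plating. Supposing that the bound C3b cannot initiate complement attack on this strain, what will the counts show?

Let's follow one bacterium. For thirty minutes it meets cationic, hydrophobic peptides, a combination that can damage membranes and could mimic complement killing. But most of the tag's mass is C3b. At 0.22 mg/mL we have roughly 1.2 µM protein, so several peptides per molecule would amount to only around 5 to 10 µg/mL. These peptides are short, tethered to a bulky protein and partly stripped of their amines by crosslinking, and they face a smooth lipopolysaccharide coat. Dialysis has also removed most free peptide and glutaraldehyde. Substantial killing would require far more potency than we should expect from that material.

Next come the washes. Our cell could be bridged to its neighbours, making several cells count as one colony, but we'd need extensive clumping that survives resuspension and hundredfold dilution. A small loss is more plausible than a large one.

Finally, the cell spends an hour in warm 10% serum. Its protective coat is still in place, and by our assumption the attached C3b starts no attack. It survives and may begin dividing, just like its untagged counterpart.

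We should therefore see about the same colony counts for tagged and untagged bacteria, both near or somewhat above the input, with no appreciable tag-dependent killing.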